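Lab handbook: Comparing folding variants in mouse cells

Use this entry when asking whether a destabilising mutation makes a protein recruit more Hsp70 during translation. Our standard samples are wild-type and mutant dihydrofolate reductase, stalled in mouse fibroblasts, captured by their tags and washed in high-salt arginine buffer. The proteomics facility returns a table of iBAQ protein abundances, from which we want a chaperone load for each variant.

1. Normalise every entry to the average 60S protein, and confirm about one chain per particle. This puts the variants on a common scale.

2. Look for missing 40S proteins and for eIF6, a marker of free 60S. Our buffer can split ribosomes, and Hsp70 may settle on the uncovered surface. Equal loads could then be mistaken for evidence that the mutation does nothing.

3. Process short, intermediate and long versions of each variant alike. Chain binding generally shifts as folding proceeds, whereas ribosomal background should stay steady, as eIF6 should.

4. Never skip crosslinking, since abundance cannot identify a partner. Use 1 mM DSBU (one hour, 25 °C) in HEPES, 100 mM KCl and magnesium, with arginine removed. Search the spectra against the whole ribosome, the chain and accompanying factors. Links from Hsp70's substrate-binding domain or lid to interface proteins suggest a ribosomal substrate.

5. Require chain links elsewhere, such as to uL29, because an undetectable chain makes negatives meaningless.

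6. Compare variants when loads depend on length and Hsp70 links to the chain. Log steady loads with ribosome-only contacts as probable background, which leaves cellular binding an open question.

Support for this mechanism is slim and comes from human ribosomes, so run a low-salt mouse sample alongside as a check.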